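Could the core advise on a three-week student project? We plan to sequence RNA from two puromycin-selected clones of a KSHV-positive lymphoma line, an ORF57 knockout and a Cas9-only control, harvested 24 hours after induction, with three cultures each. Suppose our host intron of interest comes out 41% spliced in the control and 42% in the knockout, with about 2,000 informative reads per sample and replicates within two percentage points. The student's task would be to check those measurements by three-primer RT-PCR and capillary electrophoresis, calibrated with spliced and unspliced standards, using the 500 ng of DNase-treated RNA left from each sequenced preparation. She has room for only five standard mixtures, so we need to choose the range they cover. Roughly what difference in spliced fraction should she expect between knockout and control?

With 2,000 informative reads and a spliced fraction near 0.4, counting error is about 1.1 percentage points per sample, which fits the replicate spread. The difference between two means of three therefore has a standard error near 0.9 points. The sequencing result is compatible with zero and leaves little room for a difference beyond three or four points.

ORF57 does influence RNA processing, and clonal variation or unequal induction could obscure its effect. Those possibilities limit the biological conclusion, but the student will measure the very same RNA preparations, so their contribution is already included in the 41% and 42%.

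A larger difference would have to come from the change of method. Three-primer PCR can favour one product substantially, but a shared bias moves both genotypes together. A twofold preference for the spliced product would turn 41% and 42% into about 58% and 59%, and the standards are there to correct that. Genomic DNA could mimic unspliced RNA, but the samples are DNase treated, and nothing suggests unequal carryover.

The methods might also sample different molecules, for example if the libraries were poly(A) selected and the RT-PCR also detects nonpolyadenylated precursors. To lower the knockout from 42% to 32%, however, it would need an extra unspliced pool about 30% as large as the whole population of that transcript represented in sequencing, with no counterpart in the control. The stated facts do not exclude this, but nothing points to it for this intron. A shared offset is more plausible, and DNA standards would not correct one arising during reverse transcription. That argues against crowding all five mixtures around 41%.

She should expect essentially no difference, about one percentage point and probably within three points of that estimate, with either sign possible. Confidence is fairly high for the similarity between clones and lower for the absolute values. Standards at 20%, 30%, 40%, 50% and 60% spliced, mixed by molar ratio, will bracket the expected result with room for an offset.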